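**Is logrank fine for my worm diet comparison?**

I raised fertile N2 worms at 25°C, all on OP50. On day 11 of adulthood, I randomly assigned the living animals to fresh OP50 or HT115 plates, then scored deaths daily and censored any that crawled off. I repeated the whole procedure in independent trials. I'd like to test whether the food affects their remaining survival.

Yes. Logrank can miss diet effects when worms eat different foods throughout life at 25°C, because mortality differs mainly before about day 10 and later deaths dilute that difference. That situation calls for a prespecified, early-weighted Wilcoxon test. Your worms shared one food until day 11, so those early deaths cannot differ by diet.

Count time from assignment and run the ordinary logrank test in R: `survdiff(Surv(time, dead) ~ food + strata(trial), data = worms)`. Show the survival curves, and report the difference in mean remaining lifespan with its confidence interval.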